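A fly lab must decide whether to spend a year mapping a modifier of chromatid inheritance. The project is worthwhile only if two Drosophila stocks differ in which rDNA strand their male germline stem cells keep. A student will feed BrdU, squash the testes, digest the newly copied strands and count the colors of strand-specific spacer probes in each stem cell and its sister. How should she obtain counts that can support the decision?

**1. What is the usual preparation, and what is wrong with it?**

The usual fixative is 45% acetic acid/2.2% formaldehyde. In CO-FISH on fly testis squashes, it produces signal even without BrdU, a finding drawn from hands-on work rather than a quantified comparison. A colored spot alone is thus no proof that the new strand is gone.

**2. Why does that matter if both stocks are treated alike?**

The comparison depends on identifying parental strands. Spots that arise independently of BrdU need not identify them, so equal treatment does not make either stock's retention fraction trustworthy. The lab could abandon a real difference or pursue a false one.

**3. What should she do?**

She should use the lower-acid recipe that yields scorable sister-specific signals. After feeding BrdU for 16–18 hours, she swells the testes in 0.5% sodium citrate for 5–10 minutes, then fixes for 4–5 minutes in 13% acetic acid/4% formaldehyde. She processes BrdU-free testes alongside, expecting no spots, and bases the mapping decision on counts from the labeled, 13%-fixed slides.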